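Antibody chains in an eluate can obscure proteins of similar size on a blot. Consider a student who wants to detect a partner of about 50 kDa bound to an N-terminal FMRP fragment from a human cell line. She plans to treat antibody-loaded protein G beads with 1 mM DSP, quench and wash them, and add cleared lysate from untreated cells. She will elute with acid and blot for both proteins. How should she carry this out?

The consequences of a crosslinker depend on what is present while it is reactive. When cells of a cultured human line are treated with 0.5–1 mM DSP before mild lysis, most of this FMRP fragment is lost to the pellet, and such experiments should start near 10 µM. In the student's design, DSP meets only antibody and protein G beads. It is quenched and washed away before the lysate arrives, so it can neither link the bait into networks nor make the cells harder to extract. The ordinary concentration is appropriate.

First, bind the antibody to the protein G beads and wash them in PBS. The buffer at this stage must be free of Tris and glycine, whose amines compete for the reagent. Dissolve DSP in dry DMSO, dilute it to 1 mM in the bead suspension, and mix for 30 minutes at room temperature.

Next, quench with 20 mM Tris, pH 7.5, for 15 minutes. Rinse briefly with acidic glycine to remove unattached antibody, and equilibrate the beads in lysis buffer.

Prepare the extract by washing the cells and lysing them in ice-cold 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol, supplemented with protease inhibitors. Spin out the debris and rotate the supernatant with the beads at 4 °C.

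Finally, wash the beads and elute with 0.1 M glycine at about pH 2.5. Separate the eluate from the beads and neutralize it before adding reducing sample buffer, so that the tethered antibody stays behind.

The student should couple her antibody at 1 mM DSP as planned and blot the acid eluate for the fragment and its partner.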